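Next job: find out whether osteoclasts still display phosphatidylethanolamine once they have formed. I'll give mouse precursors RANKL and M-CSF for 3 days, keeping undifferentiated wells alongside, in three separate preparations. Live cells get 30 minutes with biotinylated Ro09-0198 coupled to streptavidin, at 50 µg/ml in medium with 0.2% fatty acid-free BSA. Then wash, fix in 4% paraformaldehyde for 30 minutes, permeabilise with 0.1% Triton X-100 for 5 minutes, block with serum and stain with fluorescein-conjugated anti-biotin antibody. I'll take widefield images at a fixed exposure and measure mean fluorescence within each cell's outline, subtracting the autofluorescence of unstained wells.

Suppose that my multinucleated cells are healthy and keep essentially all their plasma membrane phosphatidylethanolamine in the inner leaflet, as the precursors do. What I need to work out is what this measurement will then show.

The osteoclasts will probably still show fluorescence above the unstained wells, and may well be brighter than the precursors, even with no phosphatidylethanolamine exposed. As planned, the measurement could give me a false positive.

The peptide should find little to bind on the surface, but what I actually detect is biotin anywhere in a permeabilised cell. Could that give appreciable signal without surface lipid binding? There are several likely routes. Triton lets the antibody reach the cell's own biotinylated carboxylases, which are mostly mitochondrial, and osteoclasts are very rich in mitochondria. Live osteoclasts are also actively endocytic, so unless kept cold they will take up some complex during 30 minutes at 50 µg/ml, and washing cannot remove it. Streptavidin may additionally stick through its RGD-like sequence to integrins, which osteoclasts express abundantly. Serum blocking reduces general antibody sticking but does not prevent these signals.

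My comparisons do not remove any of this. Unstained wells correct only for autofluorescence. Precursors differ in mitochondrial content, uptake and thickness, so their background need not match. A widefield mean over the cell outline adds internal signal to surface signal, and three preparations would simply reproduce the same artefact. I cannot predict its size, but there is no basis for treating it as zero.

I will label on ice and detect without permeabilising, preferably applying the antibody before fixation or using directly fluorescent streptavidin. For both cell types I need antibody-only wells and wells given biotin-loaded streptavidin without peptide. Probe preincubated with phosphatidylethanolamine liposomes will test lipid specificity, and apoptotic cells will serve as a positive control. Confocal sections can then confirm the location.

Only surface signal that exceeds the carrier control and is competed by the lipid will count as exposure. If the lipid really stays in the inner leaflet, that signal should be near zero in both cell types.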